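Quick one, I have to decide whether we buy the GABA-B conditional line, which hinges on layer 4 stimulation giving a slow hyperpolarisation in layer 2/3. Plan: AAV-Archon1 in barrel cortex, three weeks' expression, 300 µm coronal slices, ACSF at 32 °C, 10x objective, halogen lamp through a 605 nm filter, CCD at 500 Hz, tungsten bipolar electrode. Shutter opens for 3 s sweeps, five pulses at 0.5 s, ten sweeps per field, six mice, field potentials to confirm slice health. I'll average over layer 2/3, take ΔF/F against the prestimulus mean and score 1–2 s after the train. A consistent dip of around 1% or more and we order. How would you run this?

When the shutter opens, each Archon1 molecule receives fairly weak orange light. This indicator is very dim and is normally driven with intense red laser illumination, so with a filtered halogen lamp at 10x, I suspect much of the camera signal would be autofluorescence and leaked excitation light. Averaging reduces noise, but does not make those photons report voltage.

What would that light do over three seconds if we never stimulated? Any reputation Archon1 has for photostability comes from laser-lit cells, whereas your layer average includes everything that fluoresces, and that background can fade. Your baseline sits in the first half second and your scoring window comes well over a second later, so any fading scores as a dip. Archon1 also dims with hyperpolarisation, so the two have the same sign. A loss of only about a percent would meet your criterion, and it would repeat across sweeps and mice with perfectly healthy field potentials.

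I would interleave ten unstimulated 3 s sweeps with the ten stimulated ones in every field, using identical illumination and shutter timing. Subtract the unstimulated average, divide by resting fluorescence, and then score the window. I would also check that this correction flattens a separate set of unstimulated sweeps. Order only if a consistent dip of about 1% survives and clearly exceeds that residual.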